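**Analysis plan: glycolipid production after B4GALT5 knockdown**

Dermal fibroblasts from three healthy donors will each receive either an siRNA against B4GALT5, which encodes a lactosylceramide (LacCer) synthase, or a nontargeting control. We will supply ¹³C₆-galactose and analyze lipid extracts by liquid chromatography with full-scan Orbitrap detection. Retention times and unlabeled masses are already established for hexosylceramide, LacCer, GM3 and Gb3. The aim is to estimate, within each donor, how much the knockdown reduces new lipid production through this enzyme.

**Medium.** All labeling will take place in regular DMEM with 25 mM glucose. Although removing glucose should reduce tracer dilution, both low-glucose and glucose-free media reportedly give much poorer labeling. A plausible but untested reason is that fibroblasts need glucose for energy and lipid building blocks, and galactose is a poor substitute.

**Labeling.** We will seed about 100,000 transfected cells per well in 12-well plates. The following day, they will receive fresh growth medium with 2.5 mM tracer, with no starvation period. At 8, 20 and 32 hours, we will extract lysate equivalent to 40 µg of protein with internal standards.

**Ion extraction.** Singly charged targets will be calculated as unlabeled m/z + 6.0201 × n, where n is the number of labeled hexoses.

| Lipid | Values of n |
|---|---|
| Hexosylceramide | 0, 1 |
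| LacCer and GM3 | 0, 1, 2 |
| Gb3 | 0, 1, 2, 3 |

Epimerization of UDP-galactose to UDP-glucose labels the glucose position too. A full scan records these ions, but integrating only M+6 would still discard upward of two thirds of labeled LacCer and GM3. Amino sugar labeling should be minor and will receive low priority.

**Endpoint.** We will add all labeled LacCer, GM3 and Gb3 per milligram of protein, since the latter two are made from LacCer. Knockdown-to-control ratios will be calculated for each donor and time, because baseline synthesis varies among healthy lines.

**Quality checks.** Labeled amounts should increase across harvests, and M+12 should be the main labeled form of LacCer and GM3. A one- to two-hour ³H-sphingosine pulse will provide an independent check of any decrease.

**Limitations.** Support for the medium choice is thin and qualitative. Any move to lower glucose will require a 24-hour pilot at 0, 5 and 25 mM with fixed tracer, assessing both labeled amount and labeled fraction without prediluting the glucose-restricted extracts. Precursor enrichment will not be measured, so we will report relative incorporation.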